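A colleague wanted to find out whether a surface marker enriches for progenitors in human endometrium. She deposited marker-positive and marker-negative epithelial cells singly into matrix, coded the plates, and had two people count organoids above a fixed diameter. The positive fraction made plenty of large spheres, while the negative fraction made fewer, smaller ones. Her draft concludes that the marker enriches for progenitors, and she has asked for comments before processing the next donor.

So far, the draft can claim only that marker-positive cells form visible organoids more often. The negative fraction could contain just as many progenitors whose clones stay below the cutoff. Coded plates and a second observer cannot help, since both people will miss the same tiny clones.

With the next donor, she should record the spheres and keep the cultures alive. The essential change is to dissociate every well, blank-looking ones included, and transfer each into its own secondary colony culture. Scant harvests should go in whole, and large spheres should be diluted. Any well that gives epithelial colonies is positive.

She should then present two results for each fraction. Frequency is positive wells over wells assayed. Output is each positive clone's colony count divided by the share plated, shown as a distribution with its median. The marker might predict either or both.

The undercount is about twofold for mouse mammary luminal cells, but that factor cannot be assumed for endometrium. Tabulating her visual calls against colony growth, in conditions that support both fractions, will show her own.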